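Four bands on a splicing gel are easily read as four transcripts. Two can suffice, because during PCR the strands of a long and a short product cross-pair, and the resulting looped molecules can run as two additional bands.

Likewise, finding the mirror image of a radiolabelled amino acid ester need not mean that the precursor was poor. The hot, basic conditions used to introduce fluorine-18 can invert some of the molecules. The mechanisms differ, but each extra form is born during processing.

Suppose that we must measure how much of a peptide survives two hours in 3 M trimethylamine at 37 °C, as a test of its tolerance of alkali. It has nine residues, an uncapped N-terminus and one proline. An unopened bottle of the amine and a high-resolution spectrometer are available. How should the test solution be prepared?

The design treats the incubation as having a single effect, so any second reaction will be booked to the first. The trimethylamine solution takes the place of the labelling mixture, and a heavier peptide that of the spurious band. Survival would read low, making the peptide seem sensitive to alkali.

The particular side reaction has to be learned. Even new or distilled trimethylamine can supply formaldehyde, which adds 12.000 Da to N-termini. Switching to triethylamine or tripropylamine merely changes the shift to 26 or 40 Da.

Prepare the solution with 0.21–0.27 M n-propylamine to consume the aldehyde, and introduce the peptide after 20 minutes at room temperature. Run untreated and amine-free controls, expecting +12 only in the untreated one.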